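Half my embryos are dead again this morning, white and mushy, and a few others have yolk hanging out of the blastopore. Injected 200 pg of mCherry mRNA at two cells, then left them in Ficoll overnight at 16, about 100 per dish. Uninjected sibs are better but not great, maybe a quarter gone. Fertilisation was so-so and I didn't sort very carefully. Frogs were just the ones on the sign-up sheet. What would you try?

I'd get them out of the Ficoll the same day and sort much harder. Losing a quarter of the uninjected sibs points to a mediocre clutch, made worse by crowding among dying eggs. The protruding yolk fits gastrulating in Ficoll, especially if yours is made up in high salt. 200 pg of mCherry is normally harmless.

Next time, inject only evenly cleaving embryos from a clutch with at least 80% fertilisation. Leave them in 3 to 4% Ficoll for two to four hours, then rinse into 0.1x MMR with 50 µg/ml gentamicin, well before gastrulation. Keep about 50 per 90 mm dish, and remove the duds that evening and first thing next morning. Staying at 16 °C is fine.

Book two or three females with at least three months' rest and keep their clutches separate. Use fresh testis, and dejelly in fresh 2% cysteine at pH 7.8 to 8 only until the eggs pack together.

To separate the causes, split one clutch into uninjected, uninjected with overnight Ficoll, water-injected and mRNA-injected dishes, washing out the last two early. If everything dies, change females. If only the overnight dish suffers, you have your answer. If both injected groups die, use a finer needle and 5 nl or less. If only the mRNA group dies, repurify it or borrow a proven prep.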